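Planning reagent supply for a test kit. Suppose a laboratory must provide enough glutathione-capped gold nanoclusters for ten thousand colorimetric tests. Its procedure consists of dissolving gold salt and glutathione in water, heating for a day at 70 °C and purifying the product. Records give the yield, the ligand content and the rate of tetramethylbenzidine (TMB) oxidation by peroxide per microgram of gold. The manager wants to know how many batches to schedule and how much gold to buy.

Scaling directly from these records would overestimate the requirement, because activity depends strongly on the pH during growth. The unadjusted mixture is near pH 2. Raising it to about 10 before heating, with roughly seven moles of NaOH per mole of gold, gives physically similar clusters that are around 30 times more active.

Prepare one such batch and determine how much gold gives the required signal in the actual kit, where the gain may be smaller. The TMB step stays near pH 3. Multiply that amount by the number of tests, then divide by the gold recovered per batch to obtain the batch count.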